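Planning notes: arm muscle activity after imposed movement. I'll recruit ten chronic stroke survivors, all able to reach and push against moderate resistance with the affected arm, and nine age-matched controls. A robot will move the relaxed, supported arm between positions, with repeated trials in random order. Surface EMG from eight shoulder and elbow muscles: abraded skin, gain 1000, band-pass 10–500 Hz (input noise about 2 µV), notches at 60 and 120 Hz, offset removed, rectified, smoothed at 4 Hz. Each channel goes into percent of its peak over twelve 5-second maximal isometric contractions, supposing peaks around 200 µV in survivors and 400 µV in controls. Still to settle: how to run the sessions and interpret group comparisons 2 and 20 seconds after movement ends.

Your signal starts in motor units, loses amplitude through tissue, and picks up crosstalk and heartbeat at the electrodes. Filtering removes drift and mains hum, but broadband noise survives offset removal and becomes a positive floor when rectified.

Could normalising turn that floor into substantial activity? Noise of 2 µV rectifies to roughly 1.6 µV, or 0.8% of maximum in survivors and 0.4% in controls. Reaching 5% would require a peak near 30 µV, unlikely in people who can push against resistance, although an individual weak muscle deserves checking.

The division also makes equal voltages read twice as large in survivors, so percentages describe the share of voluntary capacity in use. Smoothing at 4 Hz carries essentially no movement artefact forward to 2 seconds.

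Your plan should work. Record quiet rest first, inspect shoulder channels for heartbeat, and do the maximal contractions last, with rests and unmoved electrodes. Leave more than 20 seconds between movements, and compare short windows at both times, reporting microvolts alongside percentages. Group differences of several percentage points indicate real activity, while about half a point could be the floor alone. A fall between 2 and 20 seconds indicates subsiding activity, since the constant floor cancels.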